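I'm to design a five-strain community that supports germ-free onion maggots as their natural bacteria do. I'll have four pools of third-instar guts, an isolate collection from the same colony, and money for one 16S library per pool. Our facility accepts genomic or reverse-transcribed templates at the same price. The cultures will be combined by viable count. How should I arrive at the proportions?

Poorly adapted strains would be the obvious worry, but these come from the very colony they'll return to.

What needs thought is the change of units: I'll measure molecules and then dispense cells. Whenever members differ in how much of the measured molecule they hold, that conversion awards extra places to the well stocked.

RNA appeals because it should discount dead cells, yet ribosome content varies with taxon and growth state. In onion maggots it can inflate the top genus and nearly hide other major ones, and I'd pipette that distortion into every dish. Strains that support larvae in DNA-based proportions can, in RNA-based proportions, give lower survival than no bacteria. I might throw away a perfectly good set.

So my four libraries will be DNA, extracted by bead beating and amplified at V3–V4. Each strain's share will be its genus's mean abundance divided by the sum for all five. I'll bring the cultures to equal viable density in nutrient-free buffer and mix volumes accordingly.

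DNA has copy-number and dead-cell biases, and findings differ between labs, so I'll test the recipe for survival and weight against natural-community and germ-free dishes. If it does badly, I'll cut back the dominant strain before replacing any.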